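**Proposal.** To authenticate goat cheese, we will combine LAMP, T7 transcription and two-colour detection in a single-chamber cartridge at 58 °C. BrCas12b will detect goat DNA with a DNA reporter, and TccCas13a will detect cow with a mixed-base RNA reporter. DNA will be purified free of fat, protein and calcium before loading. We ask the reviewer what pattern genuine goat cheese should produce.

**Review.** Inhibition by dairy components would be most readers' objection, but the purification deals with that.

My concern is that the chamber relies on substrate chemistry alone to keep two measurements apart. Enzymes are often less exclusive than their usual descriptions imply, and a side activity against another assay's indicator is indistinguishable from a true result in that assay. Genuine cheese will strongly activate BrCas12b. Should that enzyme also cleave the cow reporter, both channels would light, and a blameless producer could be accused of adding cow's milk.

BrCas12b does cut RNA. Its relative AapCas12b can cleave the mixed-base reporter while sparing poly(U), although laboratories disagree about whether this disturbs a combined assay. For your enzyme and temperature, a false cow signal is therefore a suspicion, and poly(U) cannot be assumed safe either.

Please load the complete cartridge with abundant goat target alone and compare its RNA channel with a no-target run. Also screen both mixed-base and poly(U) reporters at 1 µM against about 100 nM activated enzyme and guide, in your buffer at 58 °C, including AapCas12b as an alternative.

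If the cow channel stays at baseline, retain the design. Otherwise, restrict TccCas13a to an internal control, and pair AapCas12b with HheCas13a and poly(U), provided that this reporter survives your screen and HheCas13a gives a usable one-pot signal with your primers and guides.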